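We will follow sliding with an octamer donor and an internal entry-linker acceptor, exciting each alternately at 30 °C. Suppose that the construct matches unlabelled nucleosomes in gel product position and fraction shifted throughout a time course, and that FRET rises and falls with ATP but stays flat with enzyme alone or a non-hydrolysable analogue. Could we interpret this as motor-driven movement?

Bleaching need not worry us, since alternating excitation identifies dead acceptors. More relevant is a probe entering a snug interface, where it could hamper the process it reports. Entry-side dyes can impede remodelling and may cause abortive resets, although this varies between laboratories and needs checking for each construct. Binding alone can also mimic rises and falls.

However, the first explanation requires impaired sliding, and the second predicts events without hydrolysis. In your supposed outcome, the labelled substrate slides normally and the events need ATP, so neither applies. I support the usual interpretation without additional experiments. Report ATP-driven movement, with real reversal or travel past the octamer dye as reasonable explanations for the falls.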